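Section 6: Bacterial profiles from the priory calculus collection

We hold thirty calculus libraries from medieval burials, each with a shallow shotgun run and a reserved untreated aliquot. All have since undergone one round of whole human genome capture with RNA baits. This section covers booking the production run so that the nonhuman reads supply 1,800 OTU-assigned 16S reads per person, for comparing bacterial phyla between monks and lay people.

A booking based directly on shotgun yields could promise twice the assigned reads it delivers. Capture can halve OTU assignment even in libraries with an undiminished 16S share, under 1% human DNA and longer human inserts.

1. Calculate the 16S reads required as target ÷ (p × r), where p is the shotgun assignment rate and r is the fraction of that rate retained. Begin with r = 0.5, the correction that matters most. At p = 0.36, you need 10,000, twice the uncorrected figure.
2. Pilot several captured libraries beside their untreated aliquots with identical processing, because the default r is thinly supported. Tabulate assignment apart from 16S share, which can hide the loss.
3. Measure duplication before booking, since resequencing copies adds nothing.
4. If assignment drops, screen rejected reads for host matches, low complexity and chimeras, as the cause remains unsettled.
5. Rarefy pairs to equal assigned counts so that the comparison is fair. Expect similar phylum proportions.
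6. Validate finer ranks, diversity and function before pooling data types, because agreement among phyla does not establish these.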